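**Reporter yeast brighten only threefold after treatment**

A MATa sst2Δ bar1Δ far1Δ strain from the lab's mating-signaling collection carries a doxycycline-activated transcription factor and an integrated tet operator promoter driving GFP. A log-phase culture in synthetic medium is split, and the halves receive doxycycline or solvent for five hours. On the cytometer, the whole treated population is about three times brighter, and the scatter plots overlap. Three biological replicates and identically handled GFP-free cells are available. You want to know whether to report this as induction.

**Diagnosis:** A rise of this size is ambiguous when yeast have been given pheromone. Activating the mating pathway causes shmooing and, in sensitized strains, can lift reporter protein per cell three- to fourfold even from constitutive promoters. Those experiments need side scatter normalization and constitutive reporter controls.

Here the inducer is doxycycline, which acts through its own transcription factor and does not activate the mating pathway. The deletions are shared by both halves of the culture, and the overlapping scatter is consistent with unchanged morphology. The ordinary fold change is the right measure.

**Procedure:**

1. Confirm that all samples were acquired with the same detector settings and that the signals are on scale.
2. Exclude debris and clumps, applying the same gates to every sample.
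3. Take the median GFP fluorescence of each sample in linear units.
4. Subtract the median of the GFP-free cells that received the same treatment. This gives F and removes any background contributed by the drug.
5. Calculate R = F(doxycycline)/F(solvent) separately for each biological replicate.
6. Check that the solvent-treated reporter cells are clearly brighter than the blank. If they are not, the denominator is unreliable, so give the two fluorescence levels instead of a ratio.
7. Report the three ratios and their geometric mean, together with the dose and exposure time. Count independent cultures as the replicates when estimating uncertainty.

**Interpretation:** If R is consistently above one, report that doxycycline induced the reporter by that factor. The value may exceed the initial threefold estimate once background has been removed, and it needs no further correction.

**If you expected a stronger response:** Leaky expression without the drug compresses the ratio, as does a subsaturating dose or a short exposure. Inspect the basal signal, then try a doxycycline titration and a later time point.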